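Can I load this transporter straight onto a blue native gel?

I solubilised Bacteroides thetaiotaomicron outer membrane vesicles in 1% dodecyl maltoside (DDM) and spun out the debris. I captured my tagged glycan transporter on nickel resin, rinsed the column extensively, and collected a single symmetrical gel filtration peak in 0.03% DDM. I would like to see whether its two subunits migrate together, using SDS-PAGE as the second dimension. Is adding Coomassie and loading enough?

Crude vesicle extracts carry solubilised membrane lipid that survives a clearing spin and is suspected of smearing blue native gels. Such extracts can benefit from dilution in 0.5% DDM buffer and reconcentration on a 100 kDa ultrafilter.

Your transporter, however, has been through affinity purification and gel filtration, which have already separated it from the bulk lipid. Go ahead as planned. Add Coomassie G-250 to about a quarter of the detergent concentration just before loading, run the gel cold, and look for vertically aligned subunits in the second dimension.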